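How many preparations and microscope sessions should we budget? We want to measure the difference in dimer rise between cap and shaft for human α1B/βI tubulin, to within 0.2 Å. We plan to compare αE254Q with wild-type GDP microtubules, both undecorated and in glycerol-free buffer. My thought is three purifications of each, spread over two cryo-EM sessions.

Replication will reveal whatever varies between preparations, but each of yours will have the same substitution in every repeat of the lattice. A slight perturbation laid down so regularly is probably amplified, and any resulting bias would reproduce beautifully.

In α1B/βIII, pure Q gives about 0.8 Å of expansion where the best mimic gives 1.7 Å, and it betrays itself by curving and by growing and nucleating too fast. I can only suspect the same with βI. If it carries over, though, you would be low by more than four times your intended uncertainty, with nothing in the error bars to warn you.

Budget first for establishing the mimic, as the mildest mutation can't be assumed adequate alone. Purify αE254N too, and schedule light microscopy before any grids. About 20% Q with 80% N suits βIII, but a new isotype needs its own titration. At 10 µM total, test 5–30% Q, both pure mutants and α1B/βI wild type. Seek wild-type speed with straight filaments and uniform EB3 binding, then check nucleation, persistence length and protofilament number without further tuning. Spend your three replicates and two sessions on the composition that passes, with the GDP control in each session.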